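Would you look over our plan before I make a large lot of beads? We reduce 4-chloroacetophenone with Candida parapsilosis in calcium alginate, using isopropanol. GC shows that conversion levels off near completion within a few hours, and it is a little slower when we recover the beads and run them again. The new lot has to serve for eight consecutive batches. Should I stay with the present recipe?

Curves like yours arise when the yeast readily accepts a ketone and the beads gradually lose activity with use. Gelling with zinc is worth trying for a sluggish ketone in a single run, where it can raise conversion considerably. You have a fast substrate and need eight batches, and calcium beads hold their activity better over that many cycles. Stay with your calcium recipe. Wash the beads between batches, track conversion and enantiomeric excess each time, and allow longer for later runs, since even calcium beads may lose over half their activity.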